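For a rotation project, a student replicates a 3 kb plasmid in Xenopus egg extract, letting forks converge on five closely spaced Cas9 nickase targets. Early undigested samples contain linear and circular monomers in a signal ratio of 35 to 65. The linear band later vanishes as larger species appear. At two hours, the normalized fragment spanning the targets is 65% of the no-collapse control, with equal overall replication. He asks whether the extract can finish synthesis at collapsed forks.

**1. Do these data demonstrate completed repair?**

They do not. Each collapse produces one linear and one circular daughter, so f = 2L/(L + C) = 0.70. The signal expected without repair is 1 − f/2 = 0.65, exactly his value. Linear molecules can enter larger species while synthesis remains unfinished.

**2. Why would it be wrong to conclude that the extract cannot finish?**

Stacking nickase targets can suppress the repair being measured. Persistent Cas9 binding is the probable explanation, although it has not been proved. He can check the array's effect by using one target, recalculating f, and running about six replicates to cope with the noise.

**3. How can he obtain both efficient collapse and repair?**

He should interleave five same-strand Nb.BsmI sites with six tet operators at a 23 bp period, nick the plasmid, and gel-purify away the enzyme. An hour's prebinding with Tet repressor, plus repressor in the extract, inhibits resealing while letting forks through. The control omits repressor. He should count slightly shortened products too, since completed repair often loses whole repeats.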